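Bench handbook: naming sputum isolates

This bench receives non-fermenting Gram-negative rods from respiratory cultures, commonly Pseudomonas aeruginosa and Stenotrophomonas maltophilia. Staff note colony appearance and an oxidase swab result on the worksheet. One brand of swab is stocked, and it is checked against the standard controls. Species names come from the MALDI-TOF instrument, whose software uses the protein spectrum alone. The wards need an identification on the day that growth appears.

1. Run the isolate on the MALDI-TOF as usual and accept a match that meets the laboratory's criteria. Oxidase brand matters when software requires that result, because a product-dependent positive can give S. maltophilia another non-fermenter's name. Here only the spectrum is used, so the swab cannot alter the identification.
2. Continue the routine swab controls. A second brand would add nothing to the instrument's answer.
3. Release the name the same day. A positive swab alone does not overturn a good S. maltophilia match, since this species sometimes reads positive.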